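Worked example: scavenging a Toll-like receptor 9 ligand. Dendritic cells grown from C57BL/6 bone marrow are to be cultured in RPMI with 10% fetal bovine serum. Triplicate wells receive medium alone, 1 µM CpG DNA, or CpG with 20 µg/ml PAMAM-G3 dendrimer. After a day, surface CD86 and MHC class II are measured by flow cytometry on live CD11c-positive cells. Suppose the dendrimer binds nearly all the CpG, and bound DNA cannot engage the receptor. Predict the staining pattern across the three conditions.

CpG DNA is taken into endosomes, where it engages Toll-like receptor 9 and signals through MyD88. Over a day, dendritic cells respond by making more CD86 and moving MHC class II to the surface. PAMAM-G3 carries 32 surface amines, largely protonated in culture medium, which bind the negatively charged DNA backbone. At 20 µg/ml it is roughly 3 µM, giving about five amines per phosphate for a typical 20-base oligonucleotide at 1 µM. With nearly all the DNA bound and unavailable, little receptor signalling should remain.

Could the polymer also lower staining by making the cells generally unresponsive? Cationic dendrimers can damage membranes, but that increases with generation and dose and is softened by serum. This is a small dendrimer at a modest concentration in 10% serum, and dead cells are excluded from the analysis, so substantial impairment is unlikely. It would also leave the predicted ranking unchanged, because the stated binding already removes the stimulus.

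In medium alone, most live CD11c-positive cells should be low for CD86 and low to intermediate for MHC class II. A minority will be bright for both, since bone marrow cultures always contain some spontaneously matured cells.

With CpG alone, a much larger fraction should move into the CD86-high, MHC class II-high population, and the median fluorescence of both markers should rise. CD86 will usually show the clearer fold change because MHC class II is already appreciably expressed.

With CpG plus dendrimer, both markers should stay at or near the medium-only level, with perhaps a slight rise from residual free CpG. The spontaneously mature minority will still be present.

The expected pattern for both markers is therefore high staining with CpG alone and similar, baseline staining in the other two conditions.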